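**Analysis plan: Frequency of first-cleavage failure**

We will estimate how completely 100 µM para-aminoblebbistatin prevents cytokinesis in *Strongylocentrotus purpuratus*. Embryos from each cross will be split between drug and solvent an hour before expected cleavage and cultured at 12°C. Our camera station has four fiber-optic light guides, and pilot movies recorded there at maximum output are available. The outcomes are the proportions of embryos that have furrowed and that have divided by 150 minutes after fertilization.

The primary estimate will use only embryos kept in darkness until scoring. Intense white light can release this nominally photostable drug's block within 5–7 minutes, without washout, producing prompt furrowing and even full division. The pilot movies could thus understate inhibition and will be excluded.

Solvent controls will provide developmental timing. At the endpoint, we will remove 200–300 µL from each foil-covered culture, image it briefly by dim brightfield and discard it. Each outcome will be divided by the number of embryos scored in that cross. Elongation, slight equatorial narrowing or two nuclei within one cell will not count as escape.

Light sensitivity will be analyzed separately. After controls cleave, a small treated sample will be photographed before and after 5–7 minutes at maximum output, alongside a dark sample at the same temperature. We will log temperature because heating has not been ruled out as a contributor. Since the evidence is qualitative and gives no threshold, we will assume no particular recovery rate and will use an exposure series to verify that our scoring light preserves arrest.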